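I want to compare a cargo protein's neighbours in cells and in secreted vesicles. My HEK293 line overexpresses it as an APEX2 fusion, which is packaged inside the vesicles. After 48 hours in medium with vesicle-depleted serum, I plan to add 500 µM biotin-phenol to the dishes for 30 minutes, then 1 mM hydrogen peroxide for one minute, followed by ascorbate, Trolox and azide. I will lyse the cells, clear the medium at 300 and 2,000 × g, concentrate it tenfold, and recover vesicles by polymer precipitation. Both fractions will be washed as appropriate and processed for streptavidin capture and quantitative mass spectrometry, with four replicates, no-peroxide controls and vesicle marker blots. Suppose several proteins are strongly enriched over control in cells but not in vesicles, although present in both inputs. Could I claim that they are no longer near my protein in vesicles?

Finding those proteins in both inputs helps, because it rules out their simply being absent from the vesicle preparation. Four replicates guard against chance dropouts, and your no-peroxide controls account for endogenous biotinylation and sticking to the beads. But enrichment requires a protein to have been tagged during that one minute. It will disappear if the protein moves away, and equally if APEX2 barely works in that compartment.

Do the vesicles get the same reaction as the cells? Nearly all of them were released before you added the reagents, so they cannot have inherited tags from inside the cell. They must be labelled where they float, in medium containing serum and two days of secretions. Biotin-phenol crosses membranes rather poorly and can bind serum proteins, while cells and catalase in the medium consume peroxide. Successful cellular labelling shows that some reagent is available, but it does not establish the concentration inside a vesicle, or that the packaged enzyme still has its heme and is active. Marker blots confirm that you recovered vesicles and say nothing about this chemistry.

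Weak labelling would produce just the pattern you describe, with every neighbour still in place. It need not erase everything, either. Abundant or easily tagged proteins could stay above background while the rest vanished, making a general loss of sensitivity look like selective remodelling. Polymer precipitation adds to the difficulty, since it collects free proteins and vesicles without your fusion, which can fill the input while contributing no signal.

I cannot say that the labelling will fail, but I am confident that this design would not support your claim. I would isolate and wash the vesicles first, then label them intact in a defined buffer. Before the mass spectrometry, confirm peroxide-dependent biotinylation of the fusion and other luminal proteins, protected from protease unless detergent is added. Then compare each candidate's enrichment with the fusion's own in each compartment. A candidate that drops while the fusion and other neighbours label well would be reasonable evidence of reduced proximity.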